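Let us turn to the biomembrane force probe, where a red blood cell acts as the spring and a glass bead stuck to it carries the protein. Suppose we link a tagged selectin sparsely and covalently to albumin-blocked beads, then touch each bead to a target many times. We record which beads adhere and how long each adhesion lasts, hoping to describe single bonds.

Would you count a bead that sticks once and never again? It probably carried adsorbed selectin that your pull removed, which covalent chemistry does not rule out. Counting it inflates the active fraction and may shorten your lifetimes. Since selectins rebind readily, allow plenty of touches and demand two loaded adhesions before counting a bead or using its lifetimes. Keep the rest in your denominator. The evidence comes from one actin-binding protein, so check for yourselves: omit the tag's coupling ligand, add the complete fusion, and assay identically. If those beads pass, improve washing or demand more adhesions.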